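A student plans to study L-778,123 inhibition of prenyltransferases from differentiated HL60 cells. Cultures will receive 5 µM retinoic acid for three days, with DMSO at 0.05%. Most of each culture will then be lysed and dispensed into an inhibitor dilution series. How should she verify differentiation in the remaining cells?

DMSO can itself differentiate HL60 cells, but that takes around 1%, far above this dose. A subtler issue arises when a drug can act on the machinery producing a readout, so that the reading falls for an unrelated reason. Thus MG132, used to test protein breakdown, can inexplicably lower the mRNA supplying the protein. HL60 cells grown in L-778,123 similarly show little surface CD11b or lobulation despite differentiating, and must be judged by transcripts and washout.

Such interference requires living cells to encounter the compound. Here it meets only lysate, and the cells being scored are never exposed. She should use routine surface CD11b staining on Day 3, gate on viable cells, and look for a clear increase over a vehicle-only culture, adding a stained smear for nuclear lobes if desired.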